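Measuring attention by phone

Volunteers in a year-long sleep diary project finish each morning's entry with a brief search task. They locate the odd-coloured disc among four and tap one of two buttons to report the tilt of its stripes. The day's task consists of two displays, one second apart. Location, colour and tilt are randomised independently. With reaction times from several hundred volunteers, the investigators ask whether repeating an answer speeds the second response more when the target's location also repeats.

The standard analysis classifies each trial by its immediate predecessor, and its weakness is that it ignores older trials. In continuous blocks, responses from two or more trials back may prime other locations even when the latest does not. That possibility, though not firmly established, calls for checking several lags.

Here, however, the next-oldest trial took place a day earlier, far beyond the reach of this short-lived carryover. The standard analysis is therefore appropriate.

Keep pairs with two correct answers and apply preset reaction time limits. Fit a mixed regression of the second reaction time on response repetition, location repetition, their interaction and colour repetition, letting effects vary by volunteer. Calculate the benefit as switch time minus repeat time, separately for repeated and changed locations, and give confidence intervals. The interaction tests whether the two benefits differ. Describe the changed-location benefit as negligible only if its interval excludes a prespecified meaningful size, and inspect error rates for a trade between speed and accuracy. No model of longer history is needed.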